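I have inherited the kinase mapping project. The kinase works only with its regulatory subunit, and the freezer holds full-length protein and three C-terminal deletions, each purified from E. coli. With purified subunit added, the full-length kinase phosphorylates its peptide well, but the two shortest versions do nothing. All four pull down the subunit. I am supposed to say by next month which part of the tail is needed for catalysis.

These rates come from kinases that were made alone and met their subunit later. If the subunit covers a sticky surface, a deletion might need that protection from birth, while intact kinase recovers because its tail recruits the subunit. Neither my positive control nor the pull-downs would reveal this.

So I must co-express the deletions themselves with the subunit, and full length too. I'll capture each through an N-terminal kinase tag, gel filter away aggregates, and quantify both proteins on a calibrated gel. At equal kinase concentration, I'll add free subunit until rates plateau, repeating the mixing assays alongside. Subunit alone and a co-expressed dead mutant will check for contamination. Each initial rate per enzyme gets divided by the full-length value from the same route.

If a deletion works only after co-expression, its missing segment is unnecessary for catalysis, and I'll measure its kinetics. Failure both ways suggests a requirement, provided I recovered soluble, unaggregated complex. Evidence for such rescue is thin, so I need both routes to learn whether it happens here.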